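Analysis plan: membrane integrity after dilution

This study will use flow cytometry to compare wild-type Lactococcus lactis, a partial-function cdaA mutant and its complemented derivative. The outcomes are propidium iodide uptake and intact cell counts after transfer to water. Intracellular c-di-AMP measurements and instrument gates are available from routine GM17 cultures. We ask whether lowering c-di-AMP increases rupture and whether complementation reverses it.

Base the primary comparison on cells whose final growth was in glucose-yeast extract broth (GY) with no added NaCl. GM17, heart infusion and salt can stabilize the mutant before it reaches any detector, shrinking the strain difference and leaving complementation nothing to correct.

GM17 starters will be diluted hundredfold into GY (13.3 g/L glucose, 13.3 g/L yeast extract, 10 mL/L of 0.1 M K2HPO4) and grown unshaken at 30°C to OD600 0.5. After washing in 0.1 M potassium phosphate with 10 mM MgSO4 at pH 6.5, each sample will be halved. One half will remain in buffer, while the other passes through tenth-strength buffer into an equal volume of water.

Because ruptured cells can vanish from the gate, counting beads will be included. Loss will be calculated as 1 − (dye-excluding count in water ÷ dye-excluding count in buffer).

Mutant cultures grown with 0.05–0.2 M NaCl will be analyzed separately as rescue controls. Existing evidence is sparse and gel-based, so a pilot comparing GY with GM17 will verify the effect and guide replication.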